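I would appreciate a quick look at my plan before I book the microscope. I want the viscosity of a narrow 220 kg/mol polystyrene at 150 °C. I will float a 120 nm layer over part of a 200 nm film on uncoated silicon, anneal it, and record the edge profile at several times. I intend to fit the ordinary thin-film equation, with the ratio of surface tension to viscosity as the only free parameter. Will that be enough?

Use the one-parameter fit as you propose. It assumes that the melt does not slip at the substrate, which is correct for polystyrene on uncoated silicon.

The same film would need more care on a smooth amorphous fluoropolymer such as Teflon AF. Chains this long have a slip length of roughly 350 nm there, comparable to your film thickness, and theory predicts that ignoring it would make the viscosity seem severalfold too low. People working on that coating anneal a matching film on silicon to separate slip from viscosity. Your sample is already on that reference surface, so it needs neither a companion nor a slip parameter.

Measure both layer thicknesses and hold them fixed. Fit the height profiles h(x,t) to

∂h/∂t = −(v/3) ∂/∂x[h³ ∂³h/∂x³],

with v as the only unknown. As usual, confirm that the late profiles fall on one curve when plotted against x/t^(1/4). Then divide the surface tension at 150 °C by v, and report the result as your viscosity.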